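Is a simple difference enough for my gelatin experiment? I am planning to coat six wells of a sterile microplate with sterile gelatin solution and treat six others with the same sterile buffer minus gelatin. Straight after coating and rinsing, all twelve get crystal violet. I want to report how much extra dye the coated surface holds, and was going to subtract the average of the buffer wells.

Yes, that difference is exactly the quantity you want.

The occasion for distrusting a crystal violet blank comes when sterile wells stand in for the background of wells containing a culture, yet stain more than that culture does. This happens with PLL lectins and the scant biofilm of Photorhabdus laumondii TT01. Subtracting the sterile protein wells gives a negative quantity of biofilm, so a sensible fallback there is to compare treated and untreated cultures directly and show the sterile wells on their own.

Your plate has no bacteria in either group. The wells differ only in the gelatin, and dye retained as a result of the gelatin is your signal. The buffer wells are thus the proper reference.

1. Use equal volumes of coating solution and buffer, for the same time at the same temperature. Intersperse the groups so that one does not occupy all the edge positions.

2. Rinse every well the same way, then stain with one batch of crystal violet for a fixed time.

3. Remove free dye with the same number of washes, and let the plate dry.

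4. Dissolve the retained dye in equal volumes of one solvent and read near 590 nm. Check that the values fall within the reader's linear range, diluting both groups equally if necessary.

5. Calculate extra retention as the mean absorbance of the gelatin wells minus the mean absorbance of the buffer wells.

6. Calculate its standard error as √(s₁²/6 + s₂²/6), where s₁ and s₂ are the standard deviations of the two groups. Repeat on independently coated plates to learn how reproducible the coating is.

7. If you want an amount of dye, divide the difference by the slope of a crystal violet standard curve in the same solvent, then multiply by the extraction volume and any dilution factor.

Go ahead and subtract the buffer average, and report the result as the net extra dye retained with gelatin.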